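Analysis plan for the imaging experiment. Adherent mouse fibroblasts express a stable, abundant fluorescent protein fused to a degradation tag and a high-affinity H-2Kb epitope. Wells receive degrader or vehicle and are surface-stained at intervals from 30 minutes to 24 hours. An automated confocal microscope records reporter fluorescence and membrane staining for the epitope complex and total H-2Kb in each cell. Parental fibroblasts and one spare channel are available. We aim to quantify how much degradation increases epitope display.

The primary outcome will be membrane epitope intensity minus that of identically stained parental cells. We will not divide it by the H-2Kb channel. Class I molecules need peptides to reach the surface and remain stable, so a burst of strong binders can raise total H-2Kb itself. A ratio image would then shrink the induction by that same factor.

At each time, including two hours, when display may peak, we will calculate the degrader-dependent percentage as 100 × (1 − vehicle/degrader). Allotype totals will be reported separately.

The spare channel will measure H-2Db, which does not bind this epitope, with an allotype-specific antibody. Parental cells and cells expressing untagged reporter will receive both treatments. An H-2Kb rise confined to cells with degradable reporter, with H-2Db unchanged, will support increased peptide supply. A parental response will indicate an antigen-independent drug effect. If both allotypes rise only in expressing cells, we will consider additional epitopes or consequences of target loss.

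Evidence for rising totals comes from one macrophage line, so we will assume no effect size and accept flat totals too.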